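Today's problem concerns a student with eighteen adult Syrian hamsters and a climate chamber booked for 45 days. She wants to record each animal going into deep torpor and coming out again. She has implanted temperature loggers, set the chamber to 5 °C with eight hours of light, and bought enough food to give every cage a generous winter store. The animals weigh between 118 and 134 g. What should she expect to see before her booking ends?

She will probably see very little torpor. These hamsters hibernate when conditions demand it, and with ample stores they wait roughly three months. Scarcity brings that down to about one.

So she needs approval to restrict food in the cold. For days 0 to 20, she houses them singly and feeds normally, keeping them at 115–135 g, because animals over 140 g often hibernate poorly. Then she empties the hoards, leaves the nests, and offers 10 g on day 21, 5 g on day 22 and 3 g every day after that. Water stays available. Torpor should begin around day 31.

Could she skip some of those first three weeks? With only one, expect about half to stop cycling, probably because their brown fat is unready.

This schedule comes from a single laboratory, and whether it means chow or sunflower seeds is uncertain, so she should pilot one. She counts only cycles ending in spontaneous rewarming. Because failure can be fatal, she watches breathing daily, sets weight-loss and bout-length limits, and summons the veterinarian immediately if breathing is undetectable.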